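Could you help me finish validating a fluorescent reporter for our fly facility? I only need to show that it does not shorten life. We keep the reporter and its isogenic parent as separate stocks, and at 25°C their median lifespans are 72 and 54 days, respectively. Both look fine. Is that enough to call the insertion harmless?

Check the parent first, because 45–60 days can conceal illness when healthy flies can reach 70–90. Symptomless Nora virus is common, and an infected control can flatter another line by perhaps 30–60%, masking harm. That figure is tentative, so verify it locally.

Test aged flies from both stocks by RT-qPCR. If either is positive, bleach both lines' embryos at 3% for three minutes and rinse twice. Rear them on fresh food, away from untested feces. Retest after two generations, then repeat the comparison, testing each aged cohort because clean stocks get reinfected.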